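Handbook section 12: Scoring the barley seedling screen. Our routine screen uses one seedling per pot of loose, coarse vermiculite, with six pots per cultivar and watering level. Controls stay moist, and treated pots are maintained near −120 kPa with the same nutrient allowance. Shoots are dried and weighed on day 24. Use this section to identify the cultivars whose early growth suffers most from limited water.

The natural first move is to rank cultivars by their treated-to-control shoot mass, and that is correct for this screen.

1. Confirm the medium on the batch sheet. Rankings become ambiguous when drying also hardens the medium, as in loamy sand, which can reach about 1 MPa and stunt shoots by impeding roots. Our vermiculite gains very little strength, so proceed without mechanical controls.

2. Check that the watering log shows comparable drying across cultivars. Large seedlings empty their pots faster and could otherwise receive a harsher treatment.

3. Divide each cultivar's mean treated mass by its mean control mass. This prevents naturally small cultivars from being mistaken for sensitive ones.

4. Analyse log mass with cultivar, watering and their interaction, using each pot as a replicate. The interaction tests whether proportional losses differ.

5. List the ratios with confidence intervals, and report the lowest as most sensitive to water shortage. Include plant age and target potential, because seedling growth at one stress level does not establish field yield.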